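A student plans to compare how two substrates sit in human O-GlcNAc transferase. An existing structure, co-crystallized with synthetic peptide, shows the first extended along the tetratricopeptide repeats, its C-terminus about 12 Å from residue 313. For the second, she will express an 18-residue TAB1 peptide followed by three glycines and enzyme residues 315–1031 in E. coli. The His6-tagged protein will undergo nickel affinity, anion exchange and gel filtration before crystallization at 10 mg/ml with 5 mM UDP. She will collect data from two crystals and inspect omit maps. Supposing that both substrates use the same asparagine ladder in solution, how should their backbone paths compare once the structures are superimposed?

The main thing to weigh is whether the tether could dictate the peptide's path. Three extended glycines span roughly 11–14 Å, comparable to the 12 Å gap, although joining at residue 315 changes the geometry slightly. There is little slack, but the peptide's last residues and the enzyme's first can flex to supply more. To displace the whole peptide, linker strain would have to overcome a series of hydrogen bonds along the repeats as well as the active-site contacts. Fraying of a residue or two at the junction is much likelier. The tether mainly raises the local peptide concentration, favouring occupation of the existing groove.

The fusion could also glycosylate itself during expression, because E. coli contains UDP-GlcNAc. That would give a product complex with UDP, but substrate and product peptides bind this enzyme along much the same path. Any change should be local to the acceptor serine. An intact mass will tell her whether to expect sugar density.

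If both substrates use the same ladder, she should see closely overlapping, extended backbones running in the same direction through the repeats, with the same asparagines hydrogen-bonding to the peptide main chain. As a rough estimate, the well-ordered shared stretch should agree within 1–2 Å, with larger differences in side chains, at the termini and beside the linker. She should superimpose on the ladder-bearing repeats, since they can hinge relative to the catalytic domain, and compare only residues supported by the omit maps. The construct is a reasonable way to make this comparison.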